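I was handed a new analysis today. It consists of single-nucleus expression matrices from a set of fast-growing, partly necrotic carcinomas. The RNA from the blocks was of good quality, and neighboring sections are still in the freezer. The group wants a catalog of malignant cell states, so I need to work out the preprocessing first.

My reflex is to cut at 5% mitochondrial counts, since nuclei have no mitochondria. But these tumors were dying before excision, which can raise that fraction despite intact RNA. I could lose most of the cancer cells I am meant to describe.

I'll cut at roughly 50%, a loosely tested figure, and tabulate what 5% would have cost each sample. After clustering, I'll keep mitochondria-rich groups if they have recognizable lineages and adequate counts, and those spare sections show cleaved caspase-3. Featureless, gene-poor groups can go. Then I'll see whether excluding the retained groups changes my catalog.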